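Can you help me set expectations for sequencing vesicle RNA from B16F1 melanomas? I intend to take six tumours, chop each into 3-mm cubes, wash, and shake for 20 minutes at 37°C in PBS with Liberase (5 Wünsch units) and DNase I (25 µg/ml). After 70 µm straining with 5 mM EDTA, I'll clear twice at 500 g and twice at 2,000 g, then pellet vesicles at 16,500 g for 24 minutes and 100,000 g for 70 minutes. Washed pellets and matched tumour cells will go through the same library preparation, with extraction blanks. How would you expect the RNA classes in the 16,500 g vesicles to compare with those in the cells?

The main competitor for your signal is material from damaged cells. As a rough estimate, rupturing 1% of 100 million cells releases 10–20 µg of RNA. Most is in ribosomes, which EDTA dissociates into subunits that sediment poorly at 16,500 g in 24 minutes. Mitochondria and rough ER fragments will pellet, however, and could contribute appreciably. Washing the cubes and avoiding homogenization limits this, and those contaminants are themselves rich in rRNA. They could inflate mitochondrial reads and complicate claims about cargo, but are unlikely to change the leading class.

B16F1 melanosomes will also pellet, and melanin can inhibit reverse transcription. That mainly threatens library yield, so give any brown RNA an extra cleanup.

I would expect the 16,500 g fraction to look broadly like the cells, since large vesicles enclose a sample of cytoplasm. Without depletion or size selection, rRNA should dominate both, with smaller contributions from tRNA, mRNA and other noncoding RNAs, and very little miRNA. Expect more fragmentation, less nuclear RNA such as snoRNA and unspliced transcripts, and possibly more mitochondrial RNA in the pellet. Exact proportions will depend on the library chemistry, and calling any enrichment vesicle cargo would need density separation and RNase protection.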